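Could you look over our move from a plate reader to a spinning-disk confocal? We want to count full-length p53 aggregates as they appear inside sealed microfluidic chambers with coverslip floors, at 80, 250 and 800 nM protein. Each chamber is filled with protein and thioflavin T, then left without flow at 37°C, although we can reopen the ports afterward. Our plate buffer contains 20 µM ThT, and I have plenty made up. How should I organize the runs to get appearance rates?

Make fresh buffer with 1 µM ThT. Whatever instrument you use, the dye shares the chamber with assembling protein, and as little as 10 µM can suppress aggregation of dilute p53. Your plate buffer would supply 250 dye molecules per protein molecule at 80 nM and could make the rates misleadingly low. At 1 µM, single aggregates can be seen without significantly altering their formation.

1. Filter the ThT stock, then determine its concentration by absorbance. Use one working concentration across all chambers, with no attempt to keep dye in excess.

2. Verify the dose in your device, since no safe ceiling is established. Take the most dilute protein that gives measurable aggregates and incubate it with 0, 0.5, 1, 5 and 10 µM ThT. At the end, bring every chamber to the same dye concentration so that unequal staining cannot mask inhibition. If adding dye dislodges particles, do this check in droplets on glass. Keep the lowest dose that is detectable live and reproduces the counts, areas and intensities of the sample grown without dye.

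3. Recover weak signals by averaging roughly 50 exposures of 50 ms and applying a bandpass filter to locate spots. For each spot, sum (I − B)/B across its pixels, with I the pixel intensity and B the background.

4. Let aggregates form in the viewing chamber, because they stick during transfer. Prevent evaporation and return to the same positions and focal planes.

5. Set the run length from a pilot of up to 72 hours. The 80 nM chambers may need a day or more.

6. If you also want mass, measure the protein left in solution and subtract it from the starting concentration. Spots seen below the solubility limit may be soluble oligomers, so leave them out of fits to mature aggregates.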